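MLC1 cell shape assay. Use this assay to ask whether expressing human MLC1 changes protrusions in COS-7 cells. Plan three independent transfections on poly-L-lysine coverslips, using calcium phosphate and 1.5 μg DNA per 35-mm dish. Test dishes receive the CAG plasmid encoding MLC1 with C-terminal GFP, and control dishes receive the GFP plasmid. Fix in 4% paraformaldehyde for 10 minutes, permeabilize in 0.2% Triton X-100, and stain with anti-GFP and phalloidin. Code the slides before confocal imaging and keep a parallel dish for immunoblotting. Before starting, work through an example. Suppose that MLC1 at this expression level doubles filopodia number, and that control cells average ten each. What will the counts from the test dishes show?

I'll follow the filopodia from the transfected cell to the tally. Calcium phosphate reaches only some cells, so untransfected neighbours would dilute the effect if I counted everything. The anti-GFP stain lets me select expressing cells in both groups. Some MLC1-GFP will stay in the endoplasmic reticulum or endosomes, but the supposed doubling already applies at this expression level.

Could the tag itself alter shape? GFP might disturb MLC1's C-terminus, and free GFP doesn't control for that. To change this prediction, though, it would have to abolish much of MLC1's activity or induce several filopodia per cell itself. Nothing here suggests either, and the immunoblot will show whether the fusion stays intact. I would treat untagged MLC1 as a later confirmation.

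Next, the living cells, carrying about twenty and ten filopodia, go through fixation and washing. A few fragile protrusions may retract or break, but ten minutes in 4% paraformaldehyde normally preserves most, and similar proportional losses leave the ratio intact. Triton then removes lipid and perhaps some GFP signal, while the fixed actin cores remain for phalloidin to label.

At imaging, I could lose filopodia above the focal plane or against neighbouring cells, so I would use matching short stacks and free cell edges. The more consequential question is which channel supplies the count. Membrane-bound MLC1-GFP outlines thin protrusions better than soluble GFP does, which could inflate the difference and reveal the coded group. Phalloidin labels the same structure in both, so counting in that channel alone avoids the problem.

I expect about twenty filopodia per GFP-positive cell in the test dishes, against about ten in controls. Individual cells will vary widely, and both means may fall slightly with handling, but the phalloidin counts should show the roughly twofold increase.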